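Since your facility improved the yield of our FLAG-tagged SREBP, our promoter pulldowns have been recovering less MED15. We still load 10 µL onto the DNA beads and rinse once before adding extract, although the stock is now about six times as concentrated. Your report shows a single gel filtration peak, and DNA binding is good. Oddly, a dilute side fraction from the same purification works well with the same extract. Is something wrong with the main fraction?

The main fraction is probably fine. My best bet is that you now have too much SREBP in the pulldown. The same 10 µL delivers six times as much protein, and coactivator recovery can peak and then fall as input rises, even while DNA binding looks good. SREBP left after one rinse, or released from the DNA during incubation, could bind MED15 in solution, where it is discarded with the supernatant. That would also explain why the dilute fraction works.

Dilute a little main fraction sixfold in its storage buffer and load 10 µL. Run it beside the undiluted stock and the side fraction, ideally matching the two dilute samples for SREBP concentration. Add a fourth sample with undiluted stock and three washes before the extract. Blot beads and extract supernatants for FLAG and MED15.

The results should help separate these possibilities:

1. Carried-over SREBP is competing for Mediator. Both dilution and extra washing should improve MED15 recovery and reduce FLAG in the supernatant. From then on, load less and wash three times.

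2. Too much SREBP is loaded on the beads, which is possible even below the DNA's calculated capacity. If dilution helps but washing does not, SREBP may be coming off into the extract, or crowding or self-associating on the beads and masking its activation domain.

3. The main fraction really is less active. Suspect this only if it still performs worse at matched input and bead-bound SREBP. Clipping of the N-terminal activation domain could remove MED15 binding while preserving DNA binding and barely shifting the gel filtration peak. In that case, send us both fractions to compare by SDS-PAGE and, if needed, intact mass, and use the side fraction meanwhile.

If dilution helps, run a twofold series from undiluted to 1:32 through the complete pulldown, with a no-SREBP control. Use the lowest amount giving near-maximal MED15 recovery, and load future preps by moles.

Keep the main stock concentrated in small aliquots at −80°C and dilute just before use in low-binding tubes, since dilute protein stores less well.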